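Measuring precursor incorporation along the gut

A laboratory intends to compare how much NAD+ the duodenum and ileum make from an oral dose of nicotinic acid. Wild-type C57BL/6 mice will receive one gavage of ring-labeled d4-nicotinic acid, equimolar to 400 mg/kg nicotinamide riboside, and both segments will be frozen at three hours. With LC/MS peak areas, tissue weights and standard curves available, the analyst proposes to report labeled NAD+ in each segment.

Sum the M+3 and M+4 forms of NAD+ after correcting for natural isotope abundance. Both contain the administered ring, and M+3 is the larger contributor even though the precursor carries four deuteriums. Integrating M+4 alone would leave out most of the product.

Counting label gives a misleading picture of the intestinal response in mice that lack NAD synthetase, where the same dose raises unlabeled NAD+. These animals are wild types. Their small intestine shows a mainly labeled rise at three hours, so the proposed readout suits the question as it stands.

Convert the summed signal to an amount using the standard curve, then divide by the tissue mass represented in the extract:

Labeled NAD+ per mg = [amount(M+3) + amount(M+4)] / mg of tissue.

Because both segments come from each mouse, treat the observations as paired. Subtract the ileal value from the duodenal value for every animal. Report the labeled NAD+ in each segment together with the mean paired difference and its confidence interval.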